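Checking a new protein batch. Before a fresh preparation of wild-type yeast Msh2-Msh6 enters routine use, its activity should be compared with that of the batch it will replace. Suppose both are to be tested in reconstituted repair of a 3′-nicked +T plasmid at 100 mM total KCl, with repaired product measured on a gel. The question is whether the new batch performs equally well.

A second salt concentration is needed before declaring a mutant proficient, because one mutant, S1036P, has a defect that is hidden at 100 mM KCl and visible at 140 mM. Here both preparations are wild type, whose repair does not fall over that range, so the usual single buffer is sufficient. Assay equal amounts of the two batches side by side, and subtract the background from a reaction lacking Mlh1-Pms1. If their yields agree within the normal variation between replicates, put the new batch into use.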